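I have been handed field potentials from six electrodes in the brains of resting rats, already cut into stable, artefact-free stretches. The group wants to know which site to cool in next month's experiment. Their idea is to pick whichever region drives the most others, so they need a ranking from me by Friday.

The ranking depends on the arrows being real. I would normally use partial directed coherence (PDC), but a couple of nonlinear couplings could scatter false arrows across the map and manufacture a hub. Phase-shuffled surrogates won't protect me. The linear fit probably borrows other channels to mimic inputs it can't express, and shuffling breaks that borrowing too, so it looks significant.

So I need two maps. I'll compute PDC, choosing model order by the Bayesian information criterion and testing against 100 surrogates. Then I'll run partial mutual information on mixed embedding (PMIME), collecting the past values that add most conditional information about each site's future until gains become insignificant. Sites contributing values are drivers.

If PDC is much denser and disagrees, I'll distrust its entire ranking and favour PMIME. But these regions might communicate within particular bands, where PMIME can fail and PDC handles linear coupling better. If coupling seems both band-specific and nonlinear, I can't name a site.

Other labs report mixed results, so I'll first check both measures on known linear, quadratic and band-limited networks simulated with our recording length and spectra.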